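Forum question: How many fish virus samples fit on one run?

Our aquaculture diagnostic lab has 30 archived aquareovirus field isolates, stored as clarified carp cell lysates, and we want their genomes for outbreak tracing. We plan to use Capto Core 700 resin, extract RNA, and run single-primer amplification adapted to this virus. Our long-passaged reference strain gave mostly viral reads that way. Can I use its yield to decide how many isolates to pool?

Best answer: Reads come from whatever survives cleanup, and large host RNA probably passes the resin alongside virions. Amplification is not selective enough to compensate. Avian reovirus field isolates prepared this way typically give only 1–5% viral reads, which a culture-adapted reference can conceal.

Add host rRNA depletion before reverse transcription. Hybridize DNA probes against carp 18S, 28S and mitochondrial RNAs, digest with RNase H, then DNase I, and bead-purify. With chicken cells, this usually lifts the share above 50%. Fish cells are untested, so size your pool from a few depleted field isolates.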